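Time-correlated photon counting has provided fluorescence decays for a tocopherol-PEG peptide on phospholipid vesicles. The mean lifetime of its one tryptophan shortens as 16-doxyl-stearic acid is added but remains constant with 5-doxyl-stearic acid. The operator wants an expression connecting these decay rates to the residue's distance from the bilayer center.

Quenching requires close approach, so the added decay rate scales roughly as ∫p(z)q(z)dz, where p and q are the tryptophan and label distributions over depth z. Inferring depth requires a narrow q. For 16-doxyl, q is broad and probably reaches the interface, so surface residues can overlap it. Burial would usually produce 5-doxyl overlap too. Hence these decays fix no depth.

Use aqueous acrylamide instead, fitting lifetime against concentration as 1/τ = 1/τ₀ + k[Q], with and without vesicles. A largely preserved rate constant k without a spectral blue shift indicates exposure. Free peptide behaves likewise, so demonstrate binding independently.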